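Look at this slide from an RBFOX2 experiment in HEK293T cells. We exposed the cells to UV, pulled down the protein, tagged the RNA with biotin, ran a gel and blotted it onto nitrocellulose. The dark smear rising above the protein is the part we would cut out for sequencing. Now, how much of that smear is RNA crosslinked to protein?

You might say all of it, since free RNA supposedly passes through. But some sticks, and how much depends on the membrane you bought. Even one with little contaminating RNA can be sticky. So process just as many cells without UV and load them next door. Measure that region in both lanes on one unsaturated image, subtract local background, and divide the no-UV value by the UV value. Expect something near a tenth, occasionally a fifth or more. Happily, this remainder seldom does much to eCLIP profiles normalized to size-matched input.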